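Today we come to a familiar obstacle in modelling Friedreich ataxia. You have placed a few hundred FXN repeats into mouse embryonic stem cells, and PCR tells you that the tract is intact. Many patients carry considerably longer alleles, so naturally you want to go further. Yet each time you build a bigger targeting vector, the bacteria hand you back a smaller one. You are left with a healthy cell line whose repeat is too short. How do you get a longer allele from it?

You break both strands next to the repeat and let the cell repair them. You might prefer a nick, to protect the flanks, and at C9orf72 that does give expansions. At the triplet repeats FXN and TCF4, it has given none that could be detected. So remember to begin with wild-type Cas9 for FXN. Most tracts come through unchanged, while about three in a hundred grow by 100–240 copies, possibly through misaligned copying.

At the bench, you aim one guide at unique sequence some 15 bp away. You premix 230 pmol of it with 120 pmol of enzyme and electroporate two million cells, with no donor. They spend two days on feeders, then go onto gelatin. On day ten, you pick two or three hundred colonies, because your winners are rare. PCR against the parent finds them, long reads confirm them, and flank sequencing reveals any indels. Save cut, unexpanded siblings as controls.

Hold that rate loosely, since data are sparse and laboratories disagree. Measure it yourself, with untreated subclones alongside.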